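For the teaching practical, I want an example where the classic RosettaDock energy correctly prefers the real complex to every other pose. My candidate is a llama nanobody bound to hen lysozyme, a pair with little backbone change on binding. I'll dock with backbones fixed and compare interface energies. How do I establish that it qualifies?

Like most people, I'd instinctively dock from random orientations and see whether the native wins. Yet that search can barely sample deeper wrong funnels, so a win might conceal a scoring fault. I need competitors from the complete ReplicaDock protocol, or from ZDOCK, which is cheaper and exposes slightly fewer funnels. They must get exactly the native's refinement. If a clearly deeper funnel withstands bound backbones and equal refinement effort, I'll choose another example. If this pair passes, I'll teach it as a provisional success, because those searches miss basins too.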